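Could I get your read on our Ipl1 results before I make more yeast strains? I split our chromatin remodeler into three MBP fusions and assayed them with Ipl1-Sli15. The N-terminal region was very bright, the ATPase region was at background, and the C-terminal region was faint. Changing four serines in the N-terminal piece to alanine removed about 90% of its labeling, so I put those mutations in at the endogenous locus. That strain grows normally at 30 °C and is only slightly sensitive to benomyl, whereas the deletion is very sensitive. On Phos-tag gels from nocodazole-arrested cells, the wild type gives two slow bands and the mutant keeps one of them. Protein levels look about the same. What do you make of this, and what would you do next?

You've probably removed real sites, but the brightest needn't matter most. The remaining band could reflect another Ipl1 site or another kinase, and the deletion also removes functions unrelated to phosphorylation.

Before making more mutants, revisit the ATPase region, since misfolding in bacteria can hide sites. Assay nested fragments of roughly 120 residues around conserved Ipl1 motifs, cutting in predicted loops, with kinase-dead and MBP controls. Truncation can expose normally buried serines, so confirm hits in native protein.

Meanwhile, repeat the Phos-tag with wild type and 4A after Ipl1 inactivation (ipl1-321 at 37 °C, or an analog-sensitive allele), including a phosphatase control. That may cost a cross. Confirm that the arrest holds.

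If the remaining band disappears, map it by mass spectrometry, covering both the ATPase region and C-terminus. Mutate conserved hits, however faint, alone and with 4A.

If it persists while the other disappears, and short, soluble ATPase fragments stay blank, 4A probably covers the main Ipl1 sites, and I'd move to a more sensitive chromosome loss assay.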